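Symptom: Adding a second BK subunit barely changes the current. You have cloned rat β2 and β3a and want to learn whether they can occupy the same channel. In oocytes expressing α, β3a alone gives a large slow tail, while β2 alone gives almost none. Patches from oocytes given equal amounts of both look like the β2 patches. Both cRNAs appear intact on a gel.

**Likely cause.** Good expression alone does not predict incorporation under competition. Human β2 has a roughly fourfold or greater advantage over mouse β3a in oocytes, so an equal mix looks like β2 even though that β3a inactivates faster. The bias is unexplained, and remaking cRNA or changing α is unlikely to help. Your rat clones need their own calibration.

**Remedy.**

1. Prepare both cRNAs in parallel, and keep to those stocks and one oocyte batch.
2. With β2:α near 1:1, inject β3a at 4, 8, 12 and 24 times the β2 amount. Shift this range if it does not give intermediate tails. Include each β alone.
3. Apply timed pulses of 0.05 mg/ml trypsin to inside-out patches in zero calcium. Between pulses, step to +160 and then −160 mV in 10 µM calcium.
4. Digest completely, and divide steady current by its final value to get f at each cumulative digestion time t.
5. Fit the controls with f = [1 − exp(−t/τ)]^n. An exponent near four supports full occupancy. Continue only if τ2 and τ3 clearly differ.
6. Write the effective β2 fraction as p = sQ2/(sQ2 + Q3), where Q2 and Q3 are injected amounts and s is the β2 advantage. This correction is essential, because raw ratios can misstate composition enough to prevent convergence.
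7. Let a = exp(−t/τ2) and b = exp(−t/τ3). Random mixing gives f = [1 − pa − (1 − p)b]^4. Separate populations give f = p(1 − a)^4 + (1 − p)(1 − b)^4.
8. Fit each model to all mixes at once, varying only s, and compare residuals at every ratio.

**Confirmation.** One s should serve throughout. Slow tail amplitude against f should curve for mixed channels and be nearly straight for separate populations. Record at least 40 single-channel sweeps at an intermediate ratio. Immediate, reduced-conductance tail openings at frequencies between those of the pure controls indicate coassembly.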